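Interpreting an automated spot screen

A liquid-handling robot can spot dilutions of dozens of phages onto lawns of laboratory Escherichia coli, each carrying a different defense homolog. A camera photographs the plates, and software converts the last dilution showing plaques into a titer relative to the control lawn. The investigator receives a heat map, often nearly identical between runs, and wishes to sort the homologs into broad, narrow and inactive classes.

Before assigning classes, build a second map from phage multiplication in liquid. The camera records whether plaques appear, and they can appear even when each infected cell releases far fewer progeny. In principle, a fourfold loss of yield could leave the endpoint dilution untouched while compounding to 64-fold over three cycles. A precise robot reproduces this understatement on every run.

1. Lay out every homolog and phage combination in deep-well plates, including all that looked inactive. Put empty-vector controls on each plate.
2. Induce the strains identically and bring them to the same exponential-phase density. Verify that they grow equally fast, since a sluggish host may make less phage regardless of defense.
3. Dispense 0.001 to 0.01 phage per cell. Deliver the same dose to wells of sterile medium, which supply the input titer.
4. Shake for roughly three hours. Use a preliminary time course to adjust dose and harvest for each phage, so that the control rises at least a hundredfold without leveling off. A later harvest lets inhibited phage catch up.
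5. Remove cells through a filter plate and titer all filtrates on one permissive strain lacking the defense. Count individual plaques.
6. Compute R = final titer / input titer, then log protection = log10(control R / homolog R). Give the mean and uncertainty for three or more biological replicates.

When the control amplifies well, an R around one or lower means no net replication. A higher R that stays consistently below the control means partial defense. When the control hardly amplifies, leave the pair unscored. Compare magnitudes mainly within a phage, because cycle times differ, and remember that residual input caps the measurable effect.

Display both maps, reserving "no defense detected" for pairs negative in each. The advantage of liquid is documented for just one abortive-infection family, so let the two maps show how your system behaves. A large reduction on agar remains valid evidence of protection.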